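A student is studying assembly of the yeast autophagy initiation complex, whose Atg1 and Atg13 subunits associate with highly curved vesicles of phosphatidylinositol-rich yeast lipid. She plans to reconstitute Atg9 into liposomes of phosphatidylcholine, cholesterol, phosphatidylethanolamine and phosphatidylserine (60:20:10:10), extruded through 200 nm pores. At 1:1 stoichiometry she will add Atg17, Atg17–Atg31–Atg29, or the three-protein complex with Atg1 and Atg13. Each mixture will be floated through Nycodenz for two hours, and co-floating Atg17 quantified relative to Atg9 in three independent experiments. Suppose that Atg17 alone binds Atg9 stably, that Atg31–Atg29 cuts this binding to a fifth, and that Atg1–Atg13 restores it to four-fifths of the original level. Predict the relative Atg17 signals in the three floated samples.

Atg17 will float if it is attached to a liposome by any route, so I need to ask whether Atg1 and Atg13 could carry it up by binding lipid directly. That would inflate the third signal without restoring contact with Atg9. However, their stated preference is for highly curved, phosphatidylinositol-rich membranes. These liposomes are extruded at 200 nm, contain no phosphatidylinositol and carry only 10% anionic lipid. Direct binding would have to recruit a sizeable share of the complex to change the pattern, which seems unlikely on this surface. Protein-free liposomes would confirm that cheaply.

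I also wonder about dissociation during the two-hour spin. It could lower a weak signal somewhat, but Atg17 binding is stated to be stable, and I see no particular reason for the order to change. Normalising to Atg9 corrects for liposome recovery, and inward-facing Atg9 affects all three samples equally if they share a preparation.

I therefore predict floated Atg17-to-Atg9 signals of about 1 for Atg17 alone, 0.2 for Atg17–Atg31–Atg29 and 0.8 for the complex with Atg1 and Atg13.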